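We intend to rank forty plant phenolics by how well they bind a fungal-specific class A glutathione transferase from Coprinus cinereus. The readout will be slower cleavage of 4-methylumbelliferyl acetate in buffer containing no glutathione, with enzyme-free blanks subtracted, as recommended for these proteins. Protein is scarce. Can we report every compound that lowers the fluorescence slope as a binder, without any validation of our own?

**Lower slopes need confirming before they count as binding.** Certain small aromatics slow this reaction in some C. cinereus isoforms, so it may report binding, but it cannot be assumed to suit yours. A compound that quenches the product also lowers the slope.

**Establish the activity.** Assay with and without 5 mM glutathione, each against its own enzyme-free blank. Glutathione accelerates some isoforms and leaves others undetectable, so a negative with it does not disqualify your protein. Without it, expect a few to about twenty turnovers per hour. That rate should also exceed a mock purification, since a matching rate points to host esterase.

**Test for quenching.** Read a fixed amount of 4-methylumbelliferone with and without each compound, exciting at 355 nm and detecting at 460 nm.

**Confirm binding.** Test a few compounds by an independent method, such as isothermal titration calorimetry.

If the methods agree, try the glutathione-free screen with 2 µM enzyme, 0–500 µM ester and 0–10 mM ligand. If they disagree, rank the phenolics by direct binding measurements.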